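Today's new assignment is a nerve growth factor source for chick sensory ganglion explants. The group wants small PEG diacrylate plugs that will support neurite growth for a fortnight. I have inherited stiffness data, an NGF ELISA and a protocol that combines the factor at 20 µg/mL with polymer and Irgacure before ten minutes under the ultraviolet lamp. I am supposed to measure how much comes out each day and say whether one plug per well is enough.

I should make the plugs empty and let them absorb NGF afterwards. With only 20 µg/mL present, radicals could damage or anchor practically all of it during curing. Rehearsing with a cheap protein at milligrams per millilitre would conceal that loss.

Mature NGF is positively charged, so I will include 5% 3-sulfopropyl acrylate potassium salt to provide negative sites that delay its exit. Once cured, the plugs get five days in PBS at 37 °C, sterilisation and three rinses. Each then spends 24 hours at 37 °C in five times its cast volume of NGF, initially at 2 µg/mL.

I must keep the leftover solution and run a tube without a plug, because the difference in their NGF masses gives uptake. At each complete medium change, I will record concentration times volume and divide the running total by uptake.

The evidence for weeks of release comes only from IL-4 in vitro. I therefore need an NGF pilot, comparing neurite growth in late samples, equally concentrated fresh NGF and empty-plug medium.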